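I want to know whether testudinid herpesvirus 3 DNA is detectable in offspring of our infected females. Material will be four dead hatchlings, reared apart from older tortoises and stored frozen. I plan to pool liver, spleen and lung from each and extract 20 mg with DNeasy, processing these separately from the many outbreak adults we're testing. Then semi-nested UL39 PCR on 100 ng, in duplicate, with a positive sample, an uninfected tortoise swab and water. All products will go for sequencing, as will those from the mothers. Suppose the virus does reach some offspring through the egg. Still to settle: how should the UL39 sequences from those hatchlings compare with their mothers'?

If the virus passes through the egg, a hatchling carries a direct descendant of its mother's virus. Herpesviruses copy their DNA with proofreading, and UL39 encodes a conserved ribonucleotide reductase subunit, so I expect essentially no change in a short amplicon over one transmission.

That makes me consider contamination, because adult DNA or earlier amplicons would give the same match, and semi-nested PCR can detect a few copies. Here, though, the hatchlings were reared apart, the tissues are internal, and processing is separate from the adults. Widespread carryover should also appear in the water or uninfected swab, while a stray event is unlikely to hit both duplicates. Contamination of one extract could escape these checks, so I would confirm positives from fresh tissue, but I have no particular reason to expect it.

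I also wonder how much a match can tell me. Other adults in the outbreak probably share the same sequence, so it will confirm the virus's identity without identifying the donor. The case for transmission through the egg rests on the rearing history and clean controls, and it would not distinguish infection before laying from virus acquired from the shell.

I expect the positive hatchlings' UL39 sequences to be identical, or virtually identical, to their mothers'. An isolated base difference would most likely be a PCR or sequencing error, which I would check against the duplicate. Several reproducible differences would suggest another source or a mixed maternal infection.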